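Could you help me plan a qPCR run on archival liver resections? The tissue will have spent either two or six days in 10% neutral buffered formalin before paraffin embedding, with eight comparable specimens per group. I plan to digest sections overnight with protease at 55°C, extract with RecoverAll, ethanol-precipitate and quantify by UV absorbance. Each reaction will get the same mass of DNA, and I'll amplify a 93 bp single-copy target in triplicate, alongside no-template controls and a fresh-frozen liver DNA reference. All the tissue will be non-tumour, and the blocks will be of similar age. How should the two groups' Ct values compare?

My first thought is that equal masses of DNA should contain equal numbers of a single-copy target. But UV absorbance counts nucleotides whether or not they can be copied, whereas qPCR needs an unobstructed 93 bp stretch. The groups will match only if the usable fraction is the same.

I doubt that it will be. Formaldehyde adducts and crosslinks keep accumulating between days two and six, and buffering limits acid damage without stopping that chemistry. Protease at 55°C removes protein but reverses the modifications incompletely. A short amplicon helps, yet halving the usable template costs a full cycle, and that seems quite plausible with three times the fixation. Matching block age removes a storage difference but leaves this one, and the frozen reference can only reveal the loss.

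I also wonder about RNA or free nucleotides inflating the absorbance. With RNase treatment and identical purification, I would expect that error to be small and largely shared, so it is unlikely to reverse the comparison.

I therefore expect the six-day group to have higher Ct values, by roughly one to three cycles, although the size needs measuring. Both groups should come up later than the frozen DNA. That would mean fewer amplifiable copies per nanogram, with no implied difference in the livers' true copy number. I would run a dilution series to check efficiency and inhibition, keep any decrosslinking heat step identical, and set input for downstream assays by amplifiable copies.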